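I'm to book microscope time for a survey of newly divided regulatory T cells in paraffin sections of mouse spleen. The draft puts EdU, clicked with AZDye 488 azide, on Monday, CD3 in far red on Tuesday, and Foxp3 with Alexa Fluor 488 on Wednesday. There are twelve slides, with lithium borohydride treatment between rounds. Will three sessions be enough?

The timetable takes for granted that Monday's signal will be destroyed by Wednesday. But a treatment that clears one kind of label may leave another readable. I'm reminded of labelled DNA staying with fixed p53 protein in detergent gels that ought to separate them, whether bonded or trapped nobody knows.

My stubborn label would be EdU. Foxp3 is nuclear too, so carryover would look entirely plausible, and I'd count ordinary dividing T cells as regulatory ones.

In mouse paraffin sections, clicked AZDye 488 really does stay strong after two borohydride treatments, unlike Alexa Fluor 488 on antibodies. Three sessions will do, but in a different order. I'll book Foxp3 for Monday, CD3 for Tuesday and EdU for Wednesday, since the click still works after borohydride. Each bleach takes 15 minutes at 1 mg/mL, and I'll allow time to reimage afterwards at the next round's settings, so that I know Foxp3 has gone before I click.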